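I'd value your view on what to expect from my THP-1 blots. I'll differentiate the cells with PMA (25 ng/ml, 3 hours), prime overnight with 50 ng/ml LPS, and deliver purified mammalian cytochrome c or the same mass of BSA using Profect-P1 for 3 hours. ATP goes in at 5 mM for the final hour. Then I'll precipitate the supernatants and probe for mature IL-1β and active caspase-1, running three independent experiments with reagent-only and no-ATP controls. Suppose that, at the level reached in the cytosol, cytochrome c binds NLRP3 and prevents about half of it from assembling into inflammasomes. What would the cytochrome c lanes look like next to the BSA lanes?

Let me follow it through. LPS builds up pro-IL-1β and NLRP3 overnight, before either protein goes in, so both sets of cells start equally primed. ATP then drives potassium efflux through P2X7, NLRP3 assembles with ASC, and caspase-1 is activated and cleaves pro-IL-1β. Both of your readouts lie downstream of assembly, so they should fall together if half the NLRP3 is unavailable.

The thing I pause over is that cytosolic cytochrome c can also engage Apaf-1 and start apoptosis. To erase or reverse your difference, though, that would have to drive substantial IL-1β maturation and release of its own. Apoptotic caspases don't efficiently make mature IL-1β, the exposure is only a few hours, and 5 mM ATP is a strong, direct trigger. Any independent release would also appear in your no-ATP lanes. I wouldn't change the prediction for it.

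Profect-P1 and the protein load are shared with BSA, so the comparison is fair. I wouldn't expect an exact twofold change, since assembly is cooperative and blots of precipitated supernatant are only semiquantitative.

With ATP, the BSA lanes should resemble reagent alone, with strong mature IL-1β at 17 kDa and cleaved caspase-1 at about 20 or 10 kDa, depending on your antibody. Without ATP there should be little of either. The ATP-treated cytochrome c lanes should show both bands still present but clearly fainter, at very roughly half the BSA intensity.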